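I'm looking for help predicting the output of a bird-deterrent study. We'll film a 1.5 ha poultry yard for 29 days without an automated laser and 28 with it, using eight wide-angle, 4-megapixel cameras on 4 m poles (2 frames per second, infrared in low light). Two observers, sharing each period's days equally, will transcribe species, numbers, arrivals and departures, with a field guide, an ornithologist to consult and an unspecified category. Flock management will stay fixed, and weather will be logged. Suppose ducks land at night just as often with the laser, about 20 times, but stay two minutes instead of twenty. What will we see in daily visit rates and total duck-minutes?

Visit rate counts arrivals, whereas duck-minutes sum the time each bird spends in the yard. Under the stated assumption only the second changes, provided that the footage captures short and long stays about equally well.

Missed or misidentified birds are the main concern, since distant ducks appear small in wide-angle infrared images. However, a two-minute stay spans about 240 frames and includes a landing and a departure, the most conspicuous movements. Both observers score equal shares of each period, so differences between them largely balance, while the ornithologist and unspecified category keep uncertain birds in the record. A few brief visits might be overlooked, but mimicking even a halving of the rate would require missing about ten of twenty. That is unlikely with full transcription. Timing errors of a few seconds are also negligible beside an eighteen-minute difference.

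Daily visit rates should therefore be essentially unchanged, while duck-minutes fall by about 90%. Taking 20 landings per period, the rates are about 0.69 per day without the laser and 0.71 with it. With one duck per landing, total duck-minutes fall from 400 to 40, or from about 13.8 to 1.4 per day. If the figure means 20 landings each night, both rates are 20 per day and the totals are 11,600 and 1,120 duck-minutes. Larger groups scale the totals without changing the comparison, provided group size stays similar. Visit rate alone would suggest no effect, so both measures should be reported.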